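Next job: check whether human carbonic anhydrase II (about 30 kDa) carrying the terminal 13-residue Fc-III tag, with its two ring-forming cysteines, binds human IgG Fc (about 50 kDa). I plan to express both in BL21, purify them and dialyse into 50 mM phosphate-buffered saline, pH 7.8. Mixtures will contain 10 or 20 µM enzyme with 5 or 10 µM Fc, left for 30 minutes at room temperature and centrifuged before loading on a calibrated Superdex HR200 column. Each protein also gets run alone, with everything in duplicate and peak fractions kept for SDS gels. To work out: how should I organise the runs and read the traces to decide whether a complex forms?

Size exclusion separates by hydrodynamic size, so a complex that survives the run elutes ahead of either partner. Fc is a homodimer with two potential peptide sites. I therefore expect free enzyme near 30 kDa, free Fc near 50 kDa, and complexes near 80 kDa with one enzyme bound or 110 kDa with two. Apparent masses will be approximate because shape also matters.

The tag's cysteines could link two enzymes, giving a species of roughly 60 kDa. However, closing the short ring within one tag is favoured at these micromolar concentrations, and any dimers or larger oligomers would also appear in the enzyme-only run. They would not explain Fc moving to an earlier peak on mixing, so the planned controls cover this.

I'll run each protein alone at the concentrations used in the mixtures, then the enzyme:Fc combinations of 10:10, 10:5, 20:10 and 20:5 µM, all in duplicate. Incubation, injection volume, flow rate and fraction size stay constant. The buffer stays free of reducing agent so that the tag's ring remains closed.

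For each mixture, I'll overlay the A280 trace on the sum of the matching single-protein traces. Binding should give a new, earlier peak, clear of the void volume, with a corresponding loss of free protein. Raising the enzyme:Fc ratio should favour the larger complex, and at 4:1 surplus enzyme should remain at its usual position. The two complexes may overlap, so I won't assign exact stoichiometry from elution alone.

On reducing SDS gels, the new peak should contain both enzyme at about 31 kDa and Fc chains at about 25 kDa, in fractions where the single-protein runs have little of either. A reproducible shift containing both proteins means that a complex forms. Traces that simply add together mean that no complex stable enough to survive the column has formed.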